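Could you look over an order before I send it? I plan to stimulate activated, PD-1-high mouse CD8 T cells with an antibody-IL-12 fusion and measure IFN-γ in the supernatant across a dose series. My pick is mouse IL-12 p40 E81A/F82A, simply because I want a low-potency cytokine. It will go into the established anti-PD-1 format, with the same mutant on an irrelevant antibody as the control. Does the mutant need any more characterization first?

The detail that settles this is the mutation pair, p40 E81A/F82A. In the anti-PD-1 format, that design regains activity on the cell it anchors to, and this holds for activated primary mouse CD8 T cells like yours.

Picking by low potency can go wrong when it lands on something like p35 Y163A/K166A. That mutant is also strongly weakened, but it keeps binding cells well and gets essentially no help from anti-PD-1 on PD-1-positive reporters. With an unfamiliar mutation, I would therefore have you look at binding to intact cells before ranking it. Your choice is already known to bind cells poorly while remaining able to signal, and you are keeping the anchor, format and cell type in which it works. Another binding screen would not change the order.

Run the dose series as you describe, with both fusions on the same batch of PD-1-high cells and doses high enough to give a response. Expect the targeted fusion to be much more potent than your control, though it isn't established that it matches wild-type IL-12. Send the order as it stands.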